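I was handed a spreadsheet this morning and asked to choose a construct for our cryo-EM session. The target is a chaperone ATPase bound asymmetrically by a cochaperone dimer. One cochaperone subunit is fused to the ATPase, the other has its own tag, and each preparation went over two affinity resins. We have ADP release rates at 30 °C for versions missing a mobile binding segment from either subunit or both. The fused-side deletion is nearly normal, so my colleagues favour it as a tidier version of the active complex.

Choosing that construct assumes its rate belongs to the particle we intend to image. What supports that? The resins only show that the chains were associated at capture. The segment is outside the dimer interface, but its grip on the ATPase could stabilise everything. Without it, the unfused subunit might leave and pair up into wild-type cochaperone. That could supply the activity in trans, and we would spend our session on a complex missing its most important contact.

Here is what I need before choosing.

1. I will prepare all four versions afresh, including wild type, with ATPase alone and unfused mixtures as references.
2. I will capture the unfused subunit's tag second and run early and late fractions on a gel. Doubly tagged homodimers should lag, so excess unfused chain at the end would worry me. Only early, balanced fractions go forward.
3. I will gel-filter in the cold room and assay straight away. Cold appears to help, though it guarantees nothing after warming.
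4. Above all, I need size exclusion with multiangle light scattering on each version at 30 °C in assay buffer. I am looking for free dimer and assemblies around double the expected mass. Peak position will not do, since removing a mobile segment changes migration anyway. Nor can the wild type vouch for the rest.
5. I will compare nucleotide binding, release and turnover. Fast release with turnover at the double-deletion level would be a warning, as would kinetics resembling the unfused wild-type mixture.
6. I will shortlist only active constructs that remain a single species of the correct mass. Other rates get labelled as mixtures, including low ones, which might just reflect disassembly.

If the favourite falls apart, rescue is still only my explanation for its rate. Titrating wild-type dimer into the double deletion would test whether that is reasonable. Unless a deletion passes, I will recommend the full-length complex, once it has passed too.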